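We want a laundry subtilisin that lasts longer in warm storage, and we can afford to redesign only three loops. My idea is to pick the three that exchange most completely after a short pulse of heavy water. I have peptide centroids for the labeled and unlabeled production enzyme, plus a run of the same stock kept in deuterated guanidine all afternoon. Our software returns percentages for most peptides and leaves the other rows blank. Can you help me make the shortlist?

Hold off on ranking until you have explained the blank rows. Active subtilisin may have digested itself during that afternoon, since even 6 M guanidine need not stop a protease immediately. Peptides spanning its cleavage sites would have no fully deuterated mass, so your best candidates could be missing from the table. This is an extrapolation from a different enzyme, which you can test as follows.

1. Treat folded stock with an active-site inhibitor such as PMSF until an assay shows no activity.
2. Keep a matching aliquot with solvent alone, because covalent modification can obscure the catalytic serine peptide.
3. Exchange both in 6 M deuterated guanidine with reductant for three hours at 25 °C, at the pulse's deuterium fraction, and analyze as before.
4. Look for blanks that fill only with inhibitor, which indicates self-cleavage. Persistent blanks suggest incomplete inhibition, aggregation or altered pepsin digestion.
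5. Express each pulse mass increase as a percentage of the fully deuterated increase. Use the inhibited run for rescued peptides and the untreated run for the catalytic peptide, if present.

Now choose your three loops, listing any uncorrected ones separately as unranked.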